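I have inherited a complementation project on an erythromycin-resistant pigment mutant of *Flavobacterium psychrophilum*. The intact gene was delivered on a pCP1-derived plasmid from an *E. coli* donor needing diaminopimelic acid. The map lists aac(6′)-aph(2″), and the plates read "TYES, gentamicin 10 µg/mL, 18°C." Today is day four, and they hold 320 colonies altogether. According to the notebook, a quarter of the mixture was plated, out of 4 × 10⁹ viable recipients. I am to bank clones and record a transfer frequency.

A selective plate reports transfer only as well as its drug holds back recipients that received nothing. With this organism, the case to remember is tetracycline on TYES, where hundreds of recipient colonies can come up on days six and seven even if the donor had no plasmid. Withholding diaminopimelic acid would do nothing about that, since it only stops the donor. Had I been handed those plates, I would treat the count as uninformative and repeat the mating with a gentamicin marker and a plasmid-free donor alongside.

But my plates already contain gentamicin. Recipients without the plasmid should not come through, and a few hundred colonies on day four is what I would expect from a successful mating. The mutant's erythromycin marker gives no protection against gentamicin. I see no reason to rebuild the vector or redo the work, so I will follow the usual routine.

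First, I will record today's count and pick well-separated colonies at random, without favoring any color, so that my sample represents the plates.

Second, I will restreak them on gentamicin with the parent mutant beside them. That purifies the clones and shows that the parent is sensitive.

Third, I will grow the purified clones and extract the plasmid, as I would for any strain going into the collection. PCR straight off the mating plates could pick up residual donor DNA.

Fourth, I will calculate (colonies × fraction confirmed)/(fraction plated × total viable recipients). If every pick is confirmed, that will be 320/(0.25 × 4 × 10⁹), or 3.2 × 10⁻⁷ per recipient. Otherwise I will scale it by the share that passes.

Finally, I will freeze several confirmed clones and compare their pigment with that of the mutant and the wild type.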